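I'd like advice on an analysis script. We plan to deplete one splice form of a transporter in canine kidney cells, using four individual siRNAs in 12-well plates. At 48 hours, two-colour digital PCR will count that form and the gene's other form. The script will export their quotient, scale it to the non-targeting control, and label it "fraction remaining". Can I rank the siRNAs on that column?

Your yardstick is a close relative of the thing you're changing. Products of a single gene can respond when only one is attacked, perhaps through feedback, though this hasn't been established. A quotient can't tell you which of its terms moved.

If your second form rises, the column will exaggerate depletion. If it falls, the column will hide some. A duplex leaving 45% of the target with the sibling at 150% scores 0.30, exactly like one leaving 18% with the sibling at 60%.

Isoform-specific siRNAs often cause reproducible sibling shifts in mammary epithelial cells, upward for some sequences and downward for others, and usually smaller than the target's change. For your kidney cells that is a suspicion, which you can readily test.

Add a stable, unrelated reference gene and export each form separately against it, for every siRNA. Run three independent transfections, including a second control transfection to show the noise, and accept sibling shifts that recur beyond it. Rename your present column "ratio shift". Then rank depletion on the target's own level, keeping duplexes that lower it both absolutely and relative to its sibling.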